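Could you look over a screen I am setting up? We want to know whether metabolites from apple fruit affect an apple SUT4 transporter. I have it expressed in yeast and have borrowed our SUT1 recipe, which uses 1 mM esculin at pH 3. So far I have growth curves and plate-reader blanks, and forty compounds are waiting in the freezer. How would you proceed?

Leave the compounds frozen until you have a signal for them to change. Your recipe suits a high-affinity carrier. A low-affinity SUT4 may be so sparsely occupied at 1 mM that working cells look exactly like vector controls.

Begin with 8 mM esculin in 25 mM phosphate at pH 5, as the stronger acidity may also work against you. Shake for an hour at 30 °C, wash twice, and measure fluorescence per OD600.

Those settings come from sparse work on potato, and success varies between laboratories. Check them for apple by including 1, 2 and 4 mM too, with empty-vector yeast at all four levels. Watch for precipitate, and adopt a concentration that gives a repeatable gap.

Next, challenge uptake with 20 mM sucrose, using glucose and sorbitol as separate controls. Start screening once sucrose causes a clearly larger drop, even an incomplete one.

If no gap appears, try radiolabelled sucrose. Extra esculin is unlikely to rescue a protein that cannot carry it or is absent from the cell surface.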